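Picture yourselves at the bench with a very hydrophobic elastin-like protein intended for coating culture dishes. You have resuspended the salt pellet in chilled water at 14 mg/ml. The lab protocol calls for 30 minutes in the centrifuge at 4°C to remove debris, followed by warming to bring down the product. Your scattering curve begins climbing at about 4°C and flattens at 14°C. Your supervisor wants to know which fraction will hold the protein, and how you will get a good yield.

The usual first move is to predict total loss and reach for urea. Yet at 4 M, urea can prevent the protein from coming down when you warm it. Look at that curve again. Aggregation is just starting, so the supernatant keeps the majority. What you should change is the timer. Expect to sacrifice around a third in thirty minutes, but a fifth or less in two. Proteins differ, so treat those as rough guides. Try two minutes, run both fractions on a gel, and keep the briefest spin that removes the debris.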